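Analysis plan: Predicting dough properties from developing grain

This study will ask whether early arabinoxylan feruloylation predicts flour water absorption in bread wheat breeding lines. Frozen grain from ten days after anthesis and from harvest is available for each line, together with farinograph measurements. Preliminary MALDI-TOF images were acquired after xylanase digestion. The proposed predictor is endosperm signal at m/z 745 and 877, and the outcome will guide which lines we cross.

The predictor will be remeasured after digestion with xylanase plus acetylxylan esterase before any model is fitted. In ten-day grain, plentiful acetylated oligomers at 743 and 875 contribute unresolved M+2 isotopes that can exceed the true feruloylated signal. A regression on the preliminary images could thus rank lines by acetylation, and normalization would not fix that.

We will verify on a feruloylated standard that the esterase retains ferulate, then increase its dose on young sections until the 42 Da ladders are undetectable. Both ages will receive this digest and equal internal standard. Adjacent sections given only xylanase will document acetylation in each line, since evidence across cultivars is limited.

Images will pass quality control when 743 and 875 are absent and 745 and 877 remain. Otherwise, we will subtract each residual parent's predicted M+2 intensity, approximately a tenth of its signal, and mark small remainders as unreliable.

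Water absorption will then be regressed on the feruloylated-to-nonferuloylated ratio, interpreted as a relative measure, both with and without the marked values.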